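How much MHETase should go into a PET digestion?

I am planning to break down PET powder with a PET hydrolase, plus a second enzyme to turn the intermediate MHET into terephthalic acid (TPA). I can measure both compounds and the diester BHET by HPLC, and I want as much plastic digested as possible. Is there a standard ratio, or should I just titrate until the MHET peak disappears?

Choose by total conversion at the time you will actually harvest, compared with the hydrolase alone. A vanishing MHET peak can accompany slower digestion. For FAST-PETase on dilute, low-crystallinity powder at 50 °C and pH 8.0, more free KL-MHETase means purer TPA but less PET converted at 24 hours. About one KL-MHETase per three hydrolase molecules nevertheless wins by 48 hours. Titrating away the peak thus sacrifices conversion in a short run, while judging a longer run after one day throws out a good dose.

Results are mixed between labs, so test your own pair. Keep the hydrolase level fixed and use MHETase-to-hydrolase molar ratios of 0, 1:3 and 1:1, with three replicates each. Sample at 24 hours and at harvest, then calculate:

Conversion = 192.2 g/mol × (mol TPA + mol MHET + mol BHET) ÷ starting PET in grams.

Keep purity, TPA's share of those moles, as a separate number. If your mixtures never lag, add MHETase as usual within that range. If they lag but finish ahead, use the harvest winner. If they finish behind, first try a smaller dose or add it after the digestion.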